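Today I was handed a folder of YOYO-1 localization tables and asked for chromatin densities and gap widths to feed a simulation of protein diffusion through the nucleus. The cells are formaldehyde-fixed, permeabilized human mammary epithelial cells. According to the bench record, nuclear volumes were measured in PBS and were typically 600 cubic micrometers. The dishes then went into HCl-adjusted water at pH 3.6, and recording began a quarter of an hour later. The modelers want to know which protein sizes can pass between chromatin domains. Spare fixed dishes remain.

I recommend reimaging the spare dishes with slow acidification before giving the modelers any gap widths. The existing nuclei met acid suddenly, which probably shrank them despite the fixative and the lack of salt. Narrowed gaps would make the simulation exclude proteins that really fit.

I will seal stained cells in fresh PBS plus glucose oxidase at 0.5 mg/ml, catalase at 40 µg/ml and 10% glucose, then leave them three to five hours while a companion dish shows the pH approaching 3.7.

What can I salvage meanwhile? With no volumes taken after the acid, my best guess is 0.6 × 600, or 360 cubic micrometers. Localization density during recording is then N/360 for N localizations, about 1.7 times N/600, and I will label which is which. Stretching the coordinates is tempting, but I cannot assume the contraction was even.

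The 0.6 has only slim evidence behind it, so I will take before-and-after confocal stacks under both treatments. I must also warn the modelers that these cannot validate the smallest gaps.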